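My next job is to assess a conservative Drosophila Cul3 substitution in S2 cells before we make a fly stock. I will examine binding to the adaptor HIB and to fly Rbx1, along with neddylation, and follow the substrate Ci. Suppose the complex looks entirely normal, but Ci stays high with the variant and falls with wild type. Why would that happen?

Assembly does not guarantee degradation. Human CUL3 E358Q assembles and is neddylated in cultured cells, yet fails to lower EWS–FLI1, and SPOP binds less substrate. Poor capture is one candidate explanation, and faulty ubiquitin transfer is another.

For flies, I need my own evidence. My priority is comparing Ci levels across matched, nonsaturating doses of both cullins, with empty vector and no proteasome inhibitor. HIB–Ci binding at equal Ci input comes second. If Ci consistently stays higher with the variant, I will keep it off our neutral list and measure Ci's half-life.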